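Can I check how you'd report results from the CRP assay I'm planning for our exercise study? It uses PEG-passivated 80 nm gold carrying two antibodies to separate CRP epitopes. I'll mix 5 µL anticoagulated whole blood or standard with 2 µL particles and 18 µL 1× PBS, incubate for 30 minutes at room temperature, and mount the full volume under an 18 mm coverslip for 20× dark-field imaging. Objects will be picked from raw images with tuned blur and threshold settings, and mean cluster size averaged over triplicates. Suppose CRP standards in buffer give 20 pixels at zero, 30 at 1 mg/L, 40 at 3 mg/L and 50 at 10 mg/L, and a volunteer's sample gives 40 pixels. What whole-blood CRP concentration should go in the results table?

Let's follow the blood through each step. The anticoagulant keeps cells suspended, and PEG limits sticking to the gold but removes nothing. PBS dilutes the sample fivefold and, being isotonic, keeps the red cells intact throughout incubation. Mounting the full volume then puts every cell under the coverslip.

How many is that? Our 5 µL contains roughly 25 million red cells, each covering about 50 µm² face on. That gives around 1,200 mm² of cells beneath a coverslip of 250–320 mm², or about four layers. We would need mostly clear background to size gold clusters. Haemoglobin absorbs some of the gold's green scattering, but the larger problem is that dark field lights up every cell, and an 80 nm particle will be lost in that glare.

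Blurring and thresholding will then pick out cell rims and merged patches, whose sizes depend on our settings. The buffer standards contain none of these, so they can give an excellent curve while blood gives a reproducible 40 pixels unrelated to CRP.

We should therefore enter “not quantifiable owing to blood-cell interference”, rather than the 3 mg/L suggested by the curve. The simplest fix is to spin out the cells, assay plasma against standards in CRP-depleted plasma, and check spike recovery and agreement with an established high-sensitivity assay. We would report that as plasma CRP, with no fivefold correction because standards and samples are diluted equally. If whole blood is essential, we need validated lysis or cell removal and matching calibrators.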